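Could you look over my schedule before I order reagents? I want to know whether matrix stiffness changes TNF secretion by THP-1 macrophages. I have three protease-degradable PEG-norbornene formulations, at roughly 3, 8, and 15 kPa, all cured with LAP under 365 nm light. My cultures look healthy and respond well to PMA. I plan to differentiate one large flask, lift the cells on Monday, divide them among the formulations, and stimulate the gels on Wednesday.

I would change the order: cast the gels with untreated monocytes and differentiate them in place. One flask gives you a uniform starting population, but macrophages lifted from plastic can survive poorly after a cure that monocytes tolerate. Radical sensitivity is the suspected reason, although detachment or unsuitable adhesion ligands may contribute.

Suspend monocytes at 5 million per mL of precursor, and cure 30 µL gels at 10 mW/cm² for two minutes. Give each gel 500 µL of RPMI with 10% serum and 200 nM PMA for 72 hours, leaving some without PMA. Wash at least twice and switch to PMA-free medium before stimulating.

At every stiffness, count live and dead cells on days 1, 3, and 7. Also release cells with collagenase and check that their CD11b and CD68 profiles resemble those of macrophages made on plastic. Report TNF per viable cell, since unequal survival could pass for a stiffness effect.

Results are mixed between labs, and the support comes from one soft formulation, so confirm survival in your own gels before the full run.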